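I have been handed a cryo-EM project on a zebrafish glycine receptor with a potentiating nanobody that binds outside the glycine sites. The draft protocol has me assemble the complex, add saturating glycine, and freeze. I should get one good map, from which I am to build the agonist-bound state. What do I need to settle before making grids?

Ordinarily I would fill every uncovered site with agonist, but saturation does not guarantee density. In nanodisc α3β3γ2 GABAA receptors, adding the potentiator α3NB83 before GABA leaves one pocket shut without visible ligand, whereas 200 µM GABA followed by 5 to 7 µM nanobody gives density in both. Entry is probably blocked, though GABA might just be poorly resolved. The effect isn't established for my receptor, so it is something to check for. I will preincubate with glycine, add nanobody afterward, compare all pockets at one contour, and build only supported ligands.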